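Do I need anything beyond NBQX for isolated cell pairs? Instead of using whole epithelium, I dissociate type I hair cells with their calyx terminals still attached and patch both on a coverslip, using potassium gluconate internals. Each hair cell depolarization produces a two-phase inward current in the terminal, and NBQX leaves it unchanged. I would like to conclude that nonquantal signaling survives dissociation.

Best answer: Yes, you need evidence that the hair cell stayed sealed. An unsealed pipette can eject K+ with every depolarization, giving a graded, two-phase current that also ignores NBQX. In those same sweeps, turn off leak subtraction and look for membrane capacity transients, voltage-dependent activation and tails on the hair cell electrode. A purely ohmic trace disqualifies the sweep. Then examine the terminal. Symmetric on and off jumps suggest the artifact, as does a slow time constant within about 10% of its own response to a +10 mV step.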